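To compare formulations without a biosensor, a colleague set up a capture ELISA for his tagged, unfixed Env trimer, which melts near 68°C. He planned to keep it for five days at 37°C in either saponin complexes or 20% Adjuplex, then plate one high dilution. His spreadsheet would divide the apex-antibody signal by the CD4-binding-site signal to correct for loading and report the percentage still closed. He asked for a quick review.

Changing to plates does not change what happens in the incubation tube. Adjuplex, a carbomer-lecithin adjuvant, can wipe out measurable binding at both sites in three days or less, however reassuring the melting temperature. His spreadsheet could end up dividing background by background and calling the trimer closed. Saponin is gentler, with something like half the binding expected at one week.

He should replace the single endpoint with samples at 0, 2, 6, 12, 24, 48 and 72 hours, keeping later points for saponin. Each needs a dilution series beginning as concentrated as practical, plus adjuvant-only wells. After subtracting blanks, he should compare each antibody with its own untreated starting signal at matched dilution in the linear range. Readings at background should be reported as below detection.

Native gels will show whether trimer remains, and a glutaraldehyde-fixed control that still binds would argue against interference with capture. The expected timing comes from limited interferometry and gel work, so he must establish his ELISA's own detection limit.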